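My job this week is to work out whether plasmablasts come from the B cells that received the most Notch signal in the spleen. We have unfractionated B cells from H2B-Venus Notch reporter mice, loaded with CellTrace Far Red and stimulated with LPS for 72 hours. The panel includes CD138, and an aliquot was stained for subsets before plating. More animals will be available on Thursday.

The usual calculation multiplies background-subtracted Venus by 2^n after n divisions and calls that the founder's signaling. It assumes that signaled founders start bright and that only division dims them. Neither is safe. Roughly half of marginal zone cells begin dim with high Hes1, and they look more primed to differentiate. At matched division number, Venus-low cells also become commoner as CD138 rises. I could wrongly assign plasmablasts to unsignaled ancestors.

I will first split the preculture marginal zone histogram at its valley, noting the dim percentage and bright median. Then I will tabulate Venus-low fractions by CD138 bin inside each dye peak.

That cannot distinguish dim ancestry from faster reporter loss, so on Thursday I will sort bright and dim founders, assay Hes1 and Dtx1, and culture them apart. Dilution predicts F0/2^n, where F0 is starting fluorescence minus background. While that prediction stays above background, a shortfall suggests extra loss and an excess suggests synthesis. This control is only a proposal, and no loss mechanism is established, so I will report an association for now.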